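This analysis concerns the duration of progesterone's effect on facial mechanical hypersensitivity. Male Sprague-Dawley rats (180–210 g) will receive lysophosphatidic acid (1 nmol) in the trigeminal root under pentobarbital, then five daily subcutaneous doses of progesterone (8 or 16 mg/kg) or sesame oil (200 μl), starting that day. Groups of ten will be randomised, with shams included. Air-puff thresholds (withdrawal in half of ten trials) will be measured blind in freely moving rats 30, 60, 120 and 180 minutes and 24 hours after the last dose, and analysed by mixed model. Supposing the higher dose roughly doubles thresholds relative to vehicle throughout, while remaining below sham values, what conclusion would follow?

My first thought is sedation, since progesterone becomes allopregnanolone, which enhances GABA-A signalling. A 200 g rat gets 3.2 mg, or 16 mg/mL, which sesame oil can dissolve. Marked motor impairment generally takes several times this dose or rapid delivery, whereas subcutaneous oil releases it over hours. Sedation should also peak and fade, so it would poorly explain a similar doubling at 30 minutes and 24 hours. I think it unlikely to account for the result, and pentobarbital given four days earlier will have cleared.

Next I compare the timescales. Progesterone clears quickly from blood, but the depot may still supply some the next day. Dosing also starts on the day of injury, so five doses could lessen the developing lesion. Either could sustain the benefit, and without a reading before the last dose I cannot isolate that injection's contribution. This limits the mechanism I can claim, but leaves the group difference intact.

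I would conclude that five daily doses of 16 mg/kg, begun at injury, partially reduce facial mechanical hypersensitivity in male rats for at least 24 hours after the last dose. Finding when the benefit ends needs later measurements, and showing reversal of established hypersensitivity needs delayed dosing.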